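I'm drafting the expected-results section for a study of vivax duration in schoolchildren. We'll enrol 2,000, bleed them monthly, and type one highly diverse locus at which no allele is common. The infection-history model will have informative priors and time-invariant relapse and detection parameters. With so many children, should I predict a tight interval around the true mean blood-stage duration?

The familiar objection to one locus is that unrelated mosquito bites may deliver the same allele, but your marker's diversity makes that uncommon.

Diversity does much less for you when a recurrence comes from the same source as the original. The two then match by descent, and occasional snapshots may be unable to distinguish a return from an unbroken stay. Collecting more snapshots of that kind can make a model very certain of its preferred interpretation without making it right.

In your children, the shared source is the bite that seeds both the blood infection and the dormant liver parasites. A child positive for one allele from March to June may have cleared and relapsed twice, or never cleared. You might expect mistakes in the two directions to cancel, but in this model family they don't. It tends to break up long infections and bridge the pieces with relapses, and informative priors are no guarantee against that.

Write that you expect a possibly tight interval centred below the true duration, with time to relapse also too low. Then commit to a recovery test. Simulate 2,000 children seen monthly, spanning different Weibull shapes, detection probabilities and relapse rates, with mean durations reaching several times your estimate. Fit them with the very priors you will use on the real children, and plot what comes out against what went in. Unless that plot tracks the long durations, present your result as a probable lower bound on the mean duration detectable by genotyping, whose upper credible limit is no ceiling.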